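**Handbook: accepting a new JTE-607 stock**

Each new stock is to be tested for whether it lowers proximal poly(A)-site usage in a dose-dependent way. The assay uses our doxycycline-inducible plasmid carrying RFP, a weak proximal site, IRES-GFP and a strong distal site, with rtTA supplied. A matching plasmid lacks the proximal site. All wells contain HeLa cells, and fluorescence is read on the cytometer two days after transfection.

1. **Transfect every well transiently from one master mix per plasmid**, using 300 ng per well of a 24-well plate. Matched delivery leaves drug concentration as the variable. Transient reporters do understate differences between HepG2 and HeLa, and that comparison calls for piggyBac integration. Here every well is HeLa, and a transient reporter detects inhibition within one line.
2. **Give the control plasmid the same treatments.** It reveals colour changes that do not depend on the proximal site.
3. **The next day, add 2 µg/mL doxycycline with 0, 0.1, 1 or 10 µM JTE-607.** Use replicate wells and equal solvent, so that the reporter RNA is made under comparable conditions at each dose.
4. **After 24 hours, measure log2(RFP/GFP) in live cells positive for both colours.** Proximal cleavage produces only RFP, whereas distal cleavage produces both proteins, so a falling value means less proximal usage.
5. **Compare each dose with solvent alone.** Accept the stock if the ratio falls with dose beyond any shift in the control, and do not make stable pools for this test.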